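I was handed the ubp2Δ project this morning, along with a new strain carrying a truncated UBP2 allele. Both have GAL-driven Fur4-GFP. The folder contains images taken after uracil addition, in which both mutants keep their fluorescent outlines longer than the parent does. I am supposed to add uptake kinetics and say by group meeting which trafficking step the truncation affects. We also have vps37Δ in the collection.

Those outlines could reflect sluggish internalization, or permease coming back after failed sorting at the multivesicular body. My reflex would be a cycloheximide chase, but the drug itself stops detectable Fur4 recycling. If return traffic explains the outlines, that chase alone would erase the difference I am meant to explain. I need both treated and untreated cultures.

I will establish the block first, using vps37Δ alongside the truncation. The parent would just send internalized Fur4 to the vacuole, so it is useless as a positive control. I will induce for 90 minutes in galactose and chase for 20 in glucose, trusting repression to limit fresh permease. After a reference uptake reading, the cells go without carbon for roughly 60 minutes, until the outlines vanish.

Then I split them into glucose and glucose plus 0.1 mg/ml cycloheximide. I need images and labeled uracil uptake at 3, 10, 30 and 60 minutes, expressed as 100 × uptake / reference. Only the untreated half of vps37Δ should recover. If both halves do, I cannot use the drug to isolate internalization. The evidence covers only that strain and dose for an hour, so this check is worth a day.

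For the diagnosis, I will start the parent, deletion and truncation with Fur4 at the surface. Each gets either uracil at 40 µg/ml or cycloheximide, for up to two hours. Semilog plots of percent initial uptake against time in the drug will give me internalization slopes.

I expect the deletion to lag in uracil but keep pace in cycloheximide. If the truncation does likewise, I will favor increased recycling. If it lags in the drug too, I will favor impaired internalization.

Two different triggers leave room for doubt, so I will also test whether surface ubiquitination is normal and whether the truncation leaves an ESCRT mutant's 5-fluorouracil sensitivity no worse. Even with matching slopes, my slide should say that a subtle internalization defect is not excluded.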